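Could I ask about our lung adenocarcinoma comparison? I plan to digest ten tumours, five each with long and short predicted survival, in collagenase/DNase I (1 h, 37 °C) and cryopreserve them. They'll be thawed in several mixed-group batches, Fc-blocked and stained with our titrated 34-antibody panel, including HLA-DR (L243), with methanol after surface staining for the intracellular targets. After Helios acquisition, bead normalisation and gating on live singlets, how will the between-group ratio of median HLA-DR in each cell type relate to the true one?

The thing I'd think through is whether processing changes HLA-DR differently in the two groups. An hour of digestion and a freeze-thaw can shift surface staining somewhat, but HLA-DR generally survives both well. All ten tumours get the same treatment, so a proportional loss would cancel in the ratio. Freezing does lose fragile cells, especially neutrophils, but that mainly changes population frequencies, and you are comparing intensity within each recovered cell type.

Methanol could damage the epitope, but L243 is already bound by then. Fc blocking limits nonspecific myeloid staining, mixed batches keep staining variation from tracking with prognosis, and the beads correct instrument drift. With a titrated antibody, the Helios signal should be close to proportional to surface abundance.

So for cell types with HLA-DR above background, the ratio of medians, taken on untransformed intensities, should approximate the true ratio, with no systematic inflation or compression expected. A true twofold difference should read as about twofold, within the sampling scatter of five tumours per group.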